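Seeing oral and injected vancomycin lower the same blood metabolites in rats, a hasty reader would rule out gut bacteria, since injection supposedly bypasses them. But repeated abdominal injections may deliver drug to the intestine, possibly in bile. Subtracting the injected group can then discard part of the microbial effect.

Enzyme geneticists face similar arithmetic. Cells lacking the methyltransferase EZH2 can keep more methylation with empty vector than with dead enzyme, perhaps through compensation by EZH1. Against empty vector, feeble variants look inactive. Each baseline already includes some of what is being sought.

**Worked case**

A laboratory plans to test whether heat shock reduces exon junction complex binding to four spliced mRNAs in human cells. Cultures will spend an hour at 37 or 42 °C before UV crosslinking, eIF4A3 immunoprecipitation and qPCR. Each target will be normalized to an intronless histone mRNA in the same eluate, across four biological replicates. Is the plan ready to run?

The plan divides by something assumed to lie outside the process, and any response shared by numerator and denominator cancels. Like the empty-vector cells, the histone RNA may start above zero. Like the injected rats, it may also feel the treatment. If heat halved recovery of both target and reference, their ratio would hold steady, and a real loss would be reported as no change.

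Lacking introns does not guarantee that an mRNA is unbound: eIF4A3 and Casc3 crosslink to histone and other single-exon RNAs above control levels. Some intronless transcripts appear negative in other laboratories, so the error could be negligible here, but that needs checking.

At each temperature, collect an input and run specific and matched IgG pull-downs with equal antibody. Calculate percent input from that temperature's own input, and compare each amplicon with itself in IgG, reporting both recoveries. List the histone RNA among the test transcripts unless it proves both close to IgG and insensitive to confirmed eIF4A3 depletion.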